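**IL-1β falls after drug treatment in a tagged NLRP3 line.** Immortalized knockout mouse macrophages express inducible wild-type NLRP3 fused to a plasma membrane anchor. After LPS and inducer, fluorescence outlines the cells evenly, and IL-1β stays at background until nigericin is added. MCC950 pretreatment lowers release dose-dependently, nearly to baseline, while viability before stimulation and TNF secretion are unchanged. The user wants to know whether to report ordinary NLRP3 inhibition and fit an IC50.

**Assessment.** A localization tag can undermine MCC950 when it forces NLRP3 into clusters that signal without a trigger. Such clustering probably loosens the closed NACHT conformation that the drug stabilizes. Here the protein is evenly distributed and remains silent until nigericin arrives. A tethered construct that still needs its trigger is expected to stay sensitive, so the straightforward reading is correct.

**Action.** Analyze the titration as usual.

1. Express each well as 100 × treated/vehicle, using nigericin-stimulated vehicle wells from the same line.
2. Plot those values against log concentration and fit a four-parameter logistic curve, checking that the doses cover both plateaus.
3. Report the IC50 with its uncertainty across independent experiments, along with the pretreatment and stimulation times.
4. Show the unstimulated, TNF and viability controls beside the curve.

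Describe the response as nigericin-dependent, MCC950-sensitive NLRP3 activation. No additional inhibitor panel or ATP-binding mutant is needed for that conclusion. State that the potency applies to this construct in these mouse cells.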